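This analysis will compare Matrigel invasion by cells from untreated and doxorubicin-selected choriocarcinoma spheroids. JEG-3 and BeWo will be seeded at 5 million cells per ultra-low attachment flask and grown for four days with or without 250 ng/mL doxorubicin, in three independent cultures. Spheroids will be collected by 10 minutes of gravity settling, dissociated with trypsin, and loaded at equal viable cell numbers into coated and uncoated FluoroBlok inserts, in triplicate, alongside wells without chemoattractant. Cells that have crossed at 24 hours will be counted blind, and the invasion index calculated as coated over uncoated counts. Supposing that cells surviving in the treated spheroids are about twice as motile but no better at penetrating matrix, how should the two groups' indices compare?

The two groups should have about the same invasion index. Crossing an uncoated insert requires movement, while crossing a coated one requires both movement and matrix penetration. Doubling motility alone should therefore roughly double both counts. For illustration, untreated cells giving 40 coated and 200 uncoated, and treated cells giving 80 and 400, would both have an index of 0.2.

This cancellation could fail if the uncoated inserts approached a ceiling. If most untreated cells had already crossed by 24 hours, the treated count could not double there, although it still could on Matrigel, and the treated index would be falsely high. That would require something approaching half of the loaded untreated cells to cross, or the underside to become crowded. JEG-3 and BeWo are cohesive epithelial lines that migrate modestly, so a ceiling is unlikely at ordinary loading densities and would be evident in the counts. Lingering effects of doxorubicin on survival or division should act similarly on coated and uncoated inserts within a group, and so largely cancel too.

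Triplicate inserts will be averaged, and indices compared within each line using the three independent cultures as replicates. The expected reading holds: about twice as many treated cells on both insert types, with a treated-to-untreated index ratio near 1, will indicate greater motility without greater ability to penetrate matrix.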